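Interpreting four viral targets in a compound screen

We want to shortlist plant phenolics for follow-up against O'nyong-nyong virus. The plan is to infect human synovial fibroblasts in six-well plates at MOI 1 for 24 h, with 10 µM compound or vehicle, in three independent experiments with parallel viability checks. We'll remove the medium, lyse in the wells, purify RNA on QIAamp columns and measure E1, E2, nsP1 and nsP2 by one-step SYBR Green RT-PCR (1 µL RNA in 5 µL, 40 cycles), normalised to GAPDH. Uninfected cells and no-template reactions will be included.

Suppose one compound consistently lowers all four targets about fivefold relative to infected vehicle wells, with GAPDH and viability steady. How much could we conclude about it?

I picture a viral genome entering a fibroblast. Within hours it is being copied, and a subgenomic RNA carrying E1 and E2 accumulates. The nsP1 and nsP2 sequences sit on the full-length genome, which also carries E1 and E2. So I'm measuring two overlapping RNA populations, and interference with entry, replication or spread could lower all four targets together. Their agreement argues against a primer artefact, but doesn't reveal four separate actions.

Could I be measuring leftover inoculum? Some will cling to the cells, but after 24 hours of productive infection, new RNA should greatly exceed it. Any remainder would tend to shrink the difference. Lysis in the well then stops the biology promptly.

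Could the cell simply be sick, or the compound be inhibiting PCR? Steady viability and GAPDH argue against either producing a fivefold fall, roughly 2.3 cycles, and the column should remove most of the phenolic.

I would conclude that the compound reduces cell-associated viral RNA by about 80% at 10 µM without evident toxicity, which justifies shortlisting it. I couldn't yet name the affected step, distinguish a viral from a host target, or claim fivefold less infectious virus. Titration of supernatants, dose-response and time-of-addition experiments would come next.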